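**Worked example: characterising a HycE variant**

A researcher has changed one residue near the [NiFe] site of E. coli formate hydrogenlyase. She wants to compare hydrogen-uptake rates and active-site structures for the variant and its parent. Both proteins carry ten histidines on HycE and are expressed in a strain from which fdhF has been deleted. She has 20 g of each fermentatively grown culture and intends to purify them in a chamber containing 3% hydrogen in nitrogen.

The atmosphere that protects this enzyme's hydrogenase activity can also cost it a subunit. Material purified under hydrogen is highly active but almost devoid of the formate dehydrogenase FdhF. When the question concerns how FdhF attaches, it is worth purifying in air and accepting cofactor damage to retain some of it.

Here the strain makes no FdhF, so there is none to lose. Both measurements concern the [NiFe] site, and the researcher should use the chamber as planned. Air would cut uptake by a factor of about 20 and harm the very region she has mutated.

She proceeds identically for parent and variant.

1. She equilibrates buffers and resin in the chamber, and seals all tubes that must leave it for centrifugation.
2. She disrupts 10–20 g of cells by sonication or pressure in 20 mM Tris pH 7.5 containing 200 mM NaCl and 1 mM DTT.
3. A 15-minute spin at 4,000g removes debris, and an hour at 100,000g brings down the membranes.
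4. She treats the membranes with 0.5% LMNG for an hour, lowering the detergent to 0.005% in subsequent buffers.
5. She applies the extract to nickel resin with 50 mM imidazole, washes at the same concentration, and recovers the protein between about 70 and 300 mM.
6. She gel-filters in buffer lacking imidazole. If two main species appear, she retains the earlier, which includes the membrane subunits HycC and HycD.
7. She checks the Hyc subunits on a gel and measures the protein concentration. No FdhF band is expected.
8. She assays hydrogen uptake and prepares structural samples without admitting oxygen.

The rates can then be compared in the ordinary way, per amount of HycE and across independent preparations. A reproducible difference can be attributed to the substitution, and the structures can be examined for its cause.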